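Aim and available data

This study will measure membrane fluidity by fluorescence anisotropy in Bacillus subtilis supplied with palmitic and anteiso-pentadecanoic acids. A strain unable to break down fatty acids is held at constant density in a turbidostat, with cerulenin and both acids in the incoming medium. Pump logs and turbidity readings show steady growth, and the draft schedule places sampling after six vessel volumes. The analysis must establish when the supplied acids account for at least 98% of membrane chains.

Sampling will be triggered by measured composition. After V vessel volumes, the inherited fraction is e^(-V), or about 0.25% at six volumes. We will treat this as a best case because it assumes an immediate, complete halt to synthesis. Steady growth does not verify that assumption.

1. We will provide medium for at least 24 volumes. Clearance and adaptation can require around 22–35 doublings, equivalent to about 15–24 volumes. Support for this range is limited and comes from serial culture in heavy water, so it will guide supplies only.

2. Each cerulenin lot will be titrated from about 50 µg/mL to a concentration that arrests unsupplemented cells yet permits rescue. The feed will contain 8 mg/L of each acid and 10 g/L fatty-acid-free serum albumin, and will be renewed regularly with freshly prepared inhibitor.

3. Cells will be collected at baseline and every three volumes, the equivalent of one 1:20 passage. They will be washed, and their fatty acid methyl esters will be quantified by GC/MS. The deciding quantity will be the summed abundance of unsupplied species, including iso-branched chains and anteiso-17:0, divided by total chains. Without isotope labeling, this will not reveal cell-made copies of the supplied acids.

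4. At each collection, washed cells will also be inoculated into cerulenin medium lacking fatty acids. Growth will be scored as a failed block. Absence of growth will not be taken to exclude low-level synthesis.

5. Fluidity measurements will begin only when unsupplied species fall below 2%. A plateau above that level will prompt a check of inhibitor potency, including that of the reservoir.

6. The cells used for anisotropy will have their own composition reported, since their ratio may differ from the feed. Any early sample lacking GC/MS will be listed by elapsed volumes, with its native content described as unknown.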